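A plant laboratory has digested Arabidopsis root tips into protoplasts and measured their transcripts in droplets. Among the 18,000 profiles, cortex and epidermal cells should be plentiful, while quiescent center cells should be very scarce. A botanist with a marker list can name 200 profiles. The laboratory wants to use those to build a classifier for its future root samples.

Droplets capture protoplasts roughly according to their abundance, so random labels mostly repeat common tissues. A label should teach more where the classifier divides its probability among identities. Entropy, H = −Σ p log₂ p, measures that division: certainty gives zero bits, and an even two-way split gives one.

A droplet holding two protoplasts can also divide the prediction. Entropy cannot distinguish it from a valuable difficult cell, so retreating to the 75th percentile discards both. It also sacrifices random sampling's breadth. This is an unproven explanation for a practical rule: on cleaned data, such a band tends to do worse than random.

The two problems thus need separate tools. Remove doublets first. Cycle through root types, labeling each one's top remaining cell by mean marker expression, until you have 20. Fit a random forest on 20 principal components, label the ten highest-entropy cells, and refit until you reach 200, rejecting artifacts singly.

Check that quiescent center cells are represented. To confirm the benefit in roots, compare with equally many random labels on an annotated atlas.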